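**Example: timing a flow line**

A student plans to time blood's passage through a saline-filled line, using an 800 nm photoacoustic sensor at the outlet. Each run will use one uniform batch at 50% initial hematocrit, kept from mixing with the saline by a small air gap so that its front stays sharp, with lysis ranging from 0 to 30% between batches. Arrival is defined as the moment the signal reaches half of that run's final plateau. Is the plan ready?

These batches package the same absorber differently, which can distort comparisons of signal strength, probably through scattering. In concentrated blood, near-infrared amplitude follows the intact cells, falling by roughly a quarter to a third at 30% lysis despite unchanged total hemoglobin.

The damaged batches may well give lower plateaus. However, the student wants a time, and each trace supplies its own threshold. Scaling a trace down lowers its halfway level equally and leaves the crossing time where it was. The plan can run as written: record each rise, find its plateau, and report the time at half height.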